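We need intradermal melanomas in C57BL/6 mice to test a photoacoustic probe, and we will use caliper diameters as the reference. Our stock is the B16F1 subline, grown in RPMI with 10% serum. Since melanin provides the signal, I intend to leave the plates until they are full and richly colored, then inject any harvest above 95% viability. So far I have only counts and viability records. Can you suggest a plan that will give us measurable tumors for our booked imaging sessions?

Avoid crowding the plates to gain pigment. In the related B16F10 line, crowded cultures become black and dendritic and form tumors less well than those with gray or white pellets. Viability misses this change, so you could gain color and lose tumors.

That observation comes from a single laboratory, and both your subline and your medium can alter pigmentation. Calibrate it before rejecting batches by shade.

1. Start a fresh vial, split it at 50–60% confluence, and keep it under 80% through three to five passages. This is your main protection.
2. Photograph each pellet beside one from a sparse culture of your own stock, and note any branching cells or darkened medium.
3. In a pilot, inject 2 × 10^5 viable cells per mouse, keeping your viability requirement. Include any darker preparation you hope to use.
4. Relate pellet shade to diameters on days 4 and 12, counting mice without tumors too.

If darkening goes with poorer growth, replace darkened cultures with new thaws from then on. Melanin itself has not been shown to cause the problem, so pigment raised by other means needs its own check.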